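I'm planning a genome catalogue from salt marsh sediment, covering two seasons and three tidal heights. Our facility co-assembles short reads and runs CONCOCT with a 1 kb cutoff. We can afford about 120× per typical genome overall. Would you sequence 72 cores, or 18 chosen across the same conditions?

Both options slice the same total, so what changes is the size of each slice. Small counts fluctuate widely relative to their mean, and methods that assume well-measured values can end up grouping things by those fluctuations.

With 72 cores you have about 1.7× each, against 6.7× with 18. In the larger design, CONCOCT will see many coverages near zero, particularly for rare organisms, and you risk a catalogue with more fragmented or contaminated genomes.

I'd take the 18, because coverage-based binners can do better with fewer, deeper samples. Choose three per combination of season and height, and have the facility map each separately after co-assembly. You may miss some transient organisms, and experience elsewhere is mixed, so check before ordering. Simulate a similar community under both designs, run the facility's pipeline, and see whether 18 cores give the better precision and recall.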